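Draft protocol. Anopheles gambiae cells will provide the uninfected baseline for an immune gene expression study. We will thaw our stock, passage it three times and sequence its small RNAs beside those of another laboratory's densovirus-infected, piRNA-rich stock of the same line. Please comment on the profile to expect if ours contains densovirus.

Comments. Detection here requires the sample's cooperation, and tests like that miss positives that don't perform the added step. Guide RNAs useful for nicking DNA can likewise fail screens demanding a complete cut, possibly because that takes a second enzyme domain. Here the cells must process viral RNA, so an infected baseline could pass as uninfected.

The profile could be blank. Persistent densovirus infection can leave essentially no viral small RNAs, whatever the comparison stock produces. Add these steps.

1. Run random-primed RT-PCR on your stock's total RNA, with two viral amplicons and a host control.
2. Record a library without viral reads as undetermined meanwhile.
3. Accept the baseline only after a controlled negative for both amplicons.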